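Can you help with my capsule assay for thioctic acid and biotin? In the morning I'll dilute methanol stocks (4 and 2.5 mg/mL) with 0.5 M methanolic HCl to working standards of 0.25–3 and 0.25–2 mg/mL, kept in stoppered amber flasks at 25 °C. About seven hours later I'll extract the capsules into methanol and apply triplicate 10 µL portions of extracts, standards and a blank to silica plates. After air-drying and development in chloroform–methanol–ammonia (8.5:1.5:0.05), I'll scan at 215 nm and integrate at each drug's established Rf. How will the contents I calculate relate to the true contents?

I notice that both drugs carry an unhindered carboxylic acid, and only the standards sit in methanolic HCl. In plain methanol I would expect little reaction in a day, but 0.5 M HCl in methanol is a preparative esterification reagent. Even 10% conversion would inflate the results by about 11%, and seven hours at 25 °C should convert most or nearly all of each drug to its methyl ester. The water introduced by using concentrated aqueous HCl would not prevent this, nor would amber glass.

Could the esters still be counted with their parents? I don't think so. In this ammoniacal eluent, silica retains the acids strongly, while the neutral esters run well ahead, outside the integration windows. The fresh capsule extracts still contain the free acids and give full peaks at the established Rf values.

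I therefore expect the calculated contents to be far too high for both drugs, and the standard peaks may be so small that no usable calibration is possible. I would prepare the working standards in plain methanol, close to the time of extraction. Running an aged acidic standard beside a fresh neutral one should confirm the problem, showing a depleted parent spot and a new, faster one.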